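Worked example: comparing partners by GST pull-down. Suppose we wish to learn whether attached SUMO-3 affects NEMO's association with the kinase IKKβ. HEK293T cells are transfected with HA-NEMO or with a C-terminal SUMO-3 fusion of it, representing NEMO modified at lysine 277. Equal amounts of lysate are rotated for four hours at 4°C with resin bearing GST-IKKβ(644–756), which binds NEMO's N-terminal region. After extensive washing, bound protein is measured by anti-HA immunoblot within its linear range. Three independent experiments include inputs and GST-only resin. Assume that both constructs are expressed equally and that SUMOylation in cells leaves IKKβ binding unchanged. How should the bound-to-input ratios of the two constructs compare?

I start with what the resin recognises. IKKβ(644–756) binds near NEMO's N-terminus, far along an elongated protein from both lysine 277 and the C-terminus. If real SUMOylation leaves that interaction alone, a difference would have to come from something peculiar to the fusion or the assay.

My first concern is that SUMO on the C-terminus is an imperfect stand-in for a branch at lysine 277. It sits beside the zinc finger, so it could mislead me about ubiquitin binding or partners that dock there. To change this result, though, it would have to obstruct the distant IKKβ site or disrupt the dimer that forms it. A small, soluble domain at the opposite end is unlikely to do either, especially as the dimer is held together by long coiled coils.

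I also wonder whether the fusion survives. SUMO proteases cut after SUMO's terminal diglycine, and they could stay active through four hours in lysate. But in a NEMO–SUMO-3 fusion with HA at the N-terminus, that cut would remove at most a short tail beyond SUMO, leaving SUMO attached to NEMO. An exposed diglycine could let the fusion be conjugated to other proteins, which is why it is usually removed or mutated. Conjugation would have to consume a substantial share of the fusion to matter, and that would show as higher-molecular-weight HA bands in the inputs. I have no reason to expect it on that scale.

So I expect the two bound-to-input ratios to be about equal, with the fusion's ratio divided by that of HA-NEMO close to 1. The fusion should run roughly 10–20 kDa higher, and both proteins should be recovered on GST-IKKβ with little or none on GST alone. I would read that as showing that the attached SUMO-3 does not measurably alter binding to this IKKβ fragment.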